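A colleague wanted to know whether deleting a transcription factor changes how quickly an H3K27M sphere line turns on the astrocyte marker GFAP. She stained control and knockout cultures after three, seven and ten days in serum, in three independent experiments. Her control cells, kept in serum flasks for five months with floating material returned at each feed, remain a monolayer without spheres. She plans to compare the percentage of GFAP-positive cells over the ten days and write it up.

Her plan is sound. A short serum experiment misleads when controls pass through the die-off and then regrow floating spheres, revealing a difference from knockouts that was hidden while both were flat. In such lines, one waits four to five weeks, counts spheres, and examines them separately from the attached cells.

Her controls, however, have had five months to do this, in flasks and with their floating cells retained, and they have made no spheres. Some lines simply never do. Extending the experiment would give her no sphere count to compare, and there is no sphere fraction for the staining to miss.

She should go ahead with the time course. She can score randomly chosen fields blind to genotype, apply one staining threshold throughout, and divide GFAP-positive cells by total nuclei. Each independent experiment counts as one replicate when she compares the genotypes over time. The write-up should describe the result as the timing of GFAP induction in serum, which is the question she asked and the quantity she measured.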